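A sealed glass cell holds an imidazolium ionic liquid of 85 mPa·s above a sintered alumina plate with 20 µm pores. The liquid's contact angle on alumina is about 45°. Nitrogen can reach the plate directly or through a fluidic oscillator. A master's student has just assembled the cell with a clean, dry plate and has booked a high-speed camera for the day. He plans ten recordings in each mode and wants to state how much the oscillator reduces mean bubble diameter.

**1. Which recordings must come first, and why?**

All ten steady recordings must be made before the plate experiences any oscillation. Afterward, he should expect steady bubbles to be roughly 25–45% smaller, probably because reverse pulses draw in liquid that wets and narrows the pores. Alternating modes, or warming up with the oscillator, would therefore shrink his control and could hide about half of the true difference. A short pause will not help, because the change lasts around half an hour and possibly until the plate is dried.

**2. What is the full procedure?**

He sets up under steady flow, tuning the oscillator only while the cell is isolated. When size has stabilized, he spreads the steady recordings over about as long as the oscillatory ones will take, which gives him a drift estimate. He then starts oscillation, matches mean flow at the cell outlet, waits for stable sizes and makes all ten recordings.

If time permits, he returns to steady flow and films at intervals for well over 30 minutes. These recordings form a third condition, labeled by time since switching, and never enter the baseline or a drift correction.

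An independent repeat requires draining, cleaning and drying the cell and plate, then confirming that the original baseline returns. One fill counts as one run, measured repeatedly. With spare liquid, he should also run a steady-only session of equal length.

**3. How should he interpret the diameters?**

With number means S before, O during and P after oscillation, the reduction is 1 − O/S and the carryover is 1 − P/S. The gap S − O should clearly exceed extrapolated baseline drift. On overlaid histograms, carryover tends to resemble a mixture of the two modes. Recovery requires both mean and distribution to return within baseline scatter, so a plateau alone proves nothing.

The evidence for this behavior is narrow, and sealing may strengthen it. He cannot predict its size from viscosity alone, and should interleave modes only if his own carryover proves negligible.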